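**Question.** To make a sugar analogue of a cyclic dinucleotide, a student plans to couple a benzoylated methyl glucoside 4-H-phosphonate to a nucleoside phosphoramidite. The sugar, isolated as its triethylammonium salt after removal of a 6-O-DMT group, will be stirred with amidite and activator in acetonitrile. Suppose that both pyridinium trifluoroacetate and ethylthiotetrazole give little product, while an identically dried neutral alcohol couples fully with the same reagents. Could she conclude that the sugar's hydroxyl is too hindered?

**Model answer.** Wet solvent or spoiled amidite would be the usual suspect, but the successful control clears both.

More telling is what the two failures would share: each starts from a purified intermediate, without the treatment that ordinarily comes immediately before coupling. Such a treatment may incidentally make a reactant soluble. If it is missing, every catalyst can fail for the same physical reason, and their agreement says little about reactivity.

With nucleoside H-phosphonates, the triethylammonium salt can be nearly insoluble in acetonitrile and couple poorly with either of these activators. That evidence is narrow, and for a glucoside it is only a suspicion. Still, the neutral control doesn't test it, so she could abandon a perfectly reactive sugar as hindered.

Before drawing that conclusion, she should see whether the salt dissolves at 0.1 M, and try the dichloroacetic acid and pyridine treatment despite the absence of DMT. It can make a poorly soluble H-phosphonate dissolve and couple with no added activator, probably by altering its ionic form and leaving a pyridinium salt behind.

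Having checked acid tolerance, she should stir a small portion in dichloromethane (12 mL per mmol) with 10 equivalents of water and an equal volume of 6% dichloroacetic acid solution for 10 minutes. She should then add 18 equivalents of pyridine, evaporate, and dry the unwashed residue three times from acetonitrile. If it now dissolves, and 1.3 equivalents of amidite give a phosphite triester near 140 ppm, hindrance was not what prevented coupling.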